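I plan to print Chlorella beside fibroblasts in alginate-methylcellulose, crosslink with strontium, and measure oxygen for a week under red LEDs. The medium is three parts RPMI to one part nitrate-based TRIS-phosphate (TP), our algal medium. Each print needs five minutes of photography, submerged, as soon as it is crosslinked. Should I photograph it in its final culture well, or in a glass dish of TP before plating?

Most people would ask about light damage to the mammalian cells, but the known offender is continuous white light, and yours is red.

Your options differ in what the cells meet first after gelation. Going directly into another organism's medium can cause slow death even when the recipe seems suitable. For Chlorella this is only a suspicion, but your first option might leave you with handsome photographs, fading oxygen and a false impression that the species is unsuitable.

Take the dish. Printed Scenedesmus can die over several days after moving straight from strontium into this blend, and five minutes in TP prevents it, for unknown reasons. A brief dip does little, so immerse each print immediately and leave it for the whole five minutes. On your first run, compare both routes with TP-only algal prints, measuring photosynthetic yield on days one, four and seven. If Chlorella shares the problem, the directly plated prints should fail while the soaked ones approach the controls.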